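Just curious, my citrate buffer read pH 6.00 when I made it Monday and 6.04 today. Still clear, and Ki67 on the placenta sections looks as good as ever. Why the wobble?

That's ordinary measurement variation, and your buffer is fine. A difference of 0.04 is within what a typical bench pH meter does from one day to the next. Each calibration comes out slightly differently, the electrode drifts a little, and the reading depends on stirring and how long you let it settle. Room temperature can contribute too, although citrate itself is fairly insensitive to it.

Retrieval won't notice a shift that small. Anything from about 5.9 to 6.1 is comfortably on target, and your Ki67 staining shows it's doing its job, so I wouldn't adjust it.

Keep using it, and store it capped in the fridge if the batch will last more than a week or so, since microbes grow happily in citrate. Make fresh if it turns cloudy or develops floating wisps.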